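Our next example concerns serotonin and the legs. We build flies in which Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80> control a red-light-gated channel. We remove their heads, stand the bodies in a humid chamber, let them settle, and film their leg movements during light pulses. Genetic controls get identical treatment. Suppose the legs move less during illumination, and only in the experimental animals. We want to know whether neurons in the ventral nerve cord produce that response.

Ask yourselves which labeled cells the light can reach. In an intact fly, this genotype can also label a few lateral subesophageal and posterior lateral protocerebral neurons, the former apparently sugar-responsive by position. Longer sips in such a fly would have to be credited to those cells and the cord together. Here, both brain clusters left with the head. So we take each animal's movement during light, subtract its baseline, and compare those changes with the controls. If the difference holds, we conclude that activation within the cord reduces leg movement in this preparation.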